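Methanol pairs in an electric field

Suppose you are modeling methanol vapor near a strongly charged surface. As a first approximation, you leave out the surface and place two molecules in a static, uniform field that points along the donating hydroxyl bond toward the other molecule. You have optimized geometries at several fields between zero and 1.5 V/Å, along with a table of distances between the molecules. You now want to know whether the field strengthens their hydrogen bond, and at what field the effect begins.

Measure strength by the energy needed to separate the pair while the field stays on. Distances cannot settle the question, because a hydrogen-bond contact can keep nearly the same length while polarization deepens the binding. Its force constant describes the curvature of the well, which need not follow the depth.

1. Disable automatic reorientation so that the field keeps its intended direction. At each field, optimize the same dimer conformer and compute harmonic frequencies, for example with CCSD/aug-cc-pVTZ.

2. Optimize a lone methanol molecule in each of those fields with its dipole aligned, and compute its frequencies. This reference matters most. A field stabilizes a polar molecule even without a partner, and zero-field monomers would make that stabilization look like binding.

3. Compute CCSD(T) energies with triple- and quadruple-zeta basis sets. Extrapolate the correlation energy as (64E₄ − 27E₃)/37 and add it to a well-converged Hartree–Fock energy.

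4. Plot D(F) = 2E_methanol(F) − E_dimer(F) against the field F. Larger values mean stronger binding. State that D includes the cost of deforming and reorienting the monomers.

5. Identify the donor O–H stretch from its atomic displacements, and plot Δν = ν(F) − ν(0). A growing red shift and a lengthening donor bond support strengthening. Include the monomer's shift as a control.

6. Plot Δν against D, and trust D wherever they disagree. Expect qualitative agreement above roughly 0.5 V/Å. Near that field, the stretch can shift red while binding barely changes or slightly weakens.

The evidence for this threshold is limited to a few small dimers, so use closer field spacing to locate methanol's own onset. Inspect each geometry for rearrangement, and watch for convergence failures beyond about 1.5–2.5 V/Å. Your conclusion will apply to the isolated pair, since liquid networks can strengthen at lower fields.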